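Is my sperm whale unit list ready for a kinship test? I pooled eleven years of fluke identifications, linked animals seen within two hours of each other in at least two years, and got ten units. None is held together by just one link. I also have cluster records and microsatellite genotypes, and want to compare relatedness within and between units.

The standard rule only accumulates links, so merging units or often-separated matrilines can become densely connected and pass your check. For each well-observed year, calculate 2x/(a+b), where x counts days clustered together and a and b count each whale's days identified. Look for modularity above roughly 0.3 within units, then follow those subsets across years. If they progress from separate to almost always together, keep the original units and record the merger. If association fluctuates, label modules within one unit. No validated cutoff separates these patterns, so test kinship both ways.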